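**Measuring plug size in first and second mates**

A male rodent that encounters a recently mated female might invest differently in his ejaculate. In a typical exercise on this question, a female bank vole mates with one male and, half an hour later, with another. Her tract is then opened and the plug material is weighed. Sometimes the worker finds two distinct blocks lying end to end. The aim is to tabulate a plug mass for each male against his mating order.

Record each block's position and weight, and their sum, but leave both males' masses missing and report how many matings were excluded. Blocks need not correspond to males: the cervical one can combine both ejaculates, leaving only part of the second behind it. Allocation by position can therefore make second mates look falsely frugal.

Estimate each male's usual plug size from a single mating after at least a week's rest, or from seminal vesicle mass validated against single-male plugs in the same colony. Neither measure recovers what he deposited during the double mating.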